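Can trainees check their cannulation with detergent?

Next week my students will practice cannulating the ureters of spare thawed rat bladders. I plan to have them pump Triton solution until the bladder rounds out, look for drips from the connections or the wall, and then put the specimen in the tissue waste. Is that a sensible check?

Best answer: Yes. Inflating the bladder would matter if you were keeping its matrix, since decellularizing it that way leaves more DNA and less collagen and glycosaminoglycan than letting it drain from a cut apex. Your specimens are thrown away, so none of that affects you, and a full bladder makes accidental nicks easier to spot.

Have the students prime the tubing, blot the outside dry, and watch the ties and wall as the pump runs. Keep the bladders intact and fill them as you planned.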